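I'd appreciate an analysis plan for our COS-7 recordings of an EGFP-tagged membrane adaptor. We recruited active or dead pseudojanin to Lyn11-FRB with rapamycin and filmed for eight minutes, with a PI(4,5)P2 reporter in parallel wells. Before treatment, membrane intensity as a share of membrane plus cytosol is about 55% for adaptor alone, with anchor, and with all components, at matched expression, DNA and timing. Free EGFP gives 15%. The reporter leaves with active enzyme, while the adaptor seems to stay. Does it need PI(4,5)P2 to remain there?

Your adaptor starts at the same level with and without Lyn11-FRB, far above free EGFP. These experiments can mislead when the anchor lowers localization beforehand, because dead-enzyme cells share the loss and normalization hides it. Your matched, unnormalized values show that this has not happened, so use the standard analysis.

1. Subtract background and measure mean membrane intensity, M, and cytosolic intensity, C, in every frame. Draw regions the same way in both groups, and apply the same exclusion rules for focus drift or cell movement.

2. Compute L = 100 × M/(M + C) for each cell over time.

3. Divide each trace by its average before rapamycin and multiply by 100. In your cells, that reference represents the adaptor's ordinary localization.

4. Mark the level expected for full release on the plot. It is 100 × 15/55, or about 27%, so you have plenty of room to see a response.

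5. Plot the reporter wells on the same time axis. Confirm that release is specific to active enzyme and happens early enough to leave several minutes of depletion within the recording.

6. Compare the adaptor's active and dead groups over the same final time window. Summarize by independent transfection, and report the difference with a confidence interval so readers can see how much release you can exclude.

If the active group falls further, PI(4,5)P2 probably contributes to retention, bearing in mind that pseudojanin also removes PI4P. If the groups agree within a narrow interval, report that the adaptor stays at the membrane during acute PI(4,5)P2 depletion over eight minutes.

Keep the claim to retention on that timescale, since initial recruitment and slower assembly are separate questions. You have no reason to change the tether or repeat the recordings to answer the one you asked.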